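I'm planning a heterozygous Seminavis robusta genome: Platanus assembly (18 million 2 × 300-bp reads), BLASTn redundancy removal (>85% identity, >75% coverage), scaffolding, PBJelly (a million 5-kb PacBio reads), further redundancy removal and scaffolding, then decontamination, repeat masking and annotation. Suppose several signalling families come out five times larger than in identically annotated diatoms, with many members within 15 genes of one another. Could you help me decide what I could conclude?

You could conclude that these signalling families are expanded in S. robusta relative to the diatoms you compared, and that local, tandem duplication probably contributed substantially to the expansion.

The natural question in a heterozygous diploid is whether the two alleles of a gene have been assembled separately and placed next to each other, imitating a duplication. That has a ceiling, though. Even if both alleles were retained for every member of a family, its count would only double, and a fivefold excess would still represent a real expansion of about 2.5-fold. Your pipeline should be well short of that worst case. Platanus is designed to merge heterozygous haplotypes, and alleles typically differ by a few percent at most, comfortably within your 85% identity threshold for redundancy removal. You also remove redundancy again after gap filling with the PacBio reads. A few allelic pairs may survive and shift individual counts, but they cannot produce a difference of this size.

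Identical annotation makes the counts comparable between species, and repeat masking and decontamination limit contributions from transposons and bacterial genes. The positions then point to the mechanism. A 15-gene window is a tiny part of a genome with tens of thousands of genes. As a rough illustration, if 100 family members were scattered randomly among 30,000 genes, only about 10% would have another member within 15 genes on either side. Having a large share in such neighbourhoods is the pattern expected from local copying, for example by unequal crossing over.

I would report each family's size in each species alongside the fraction of its members in clusters, and describe them as expanded families with a substantial tandem component. What the additional copies do for the cell would be the next question, and their expression across conditions is a good place to begin.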